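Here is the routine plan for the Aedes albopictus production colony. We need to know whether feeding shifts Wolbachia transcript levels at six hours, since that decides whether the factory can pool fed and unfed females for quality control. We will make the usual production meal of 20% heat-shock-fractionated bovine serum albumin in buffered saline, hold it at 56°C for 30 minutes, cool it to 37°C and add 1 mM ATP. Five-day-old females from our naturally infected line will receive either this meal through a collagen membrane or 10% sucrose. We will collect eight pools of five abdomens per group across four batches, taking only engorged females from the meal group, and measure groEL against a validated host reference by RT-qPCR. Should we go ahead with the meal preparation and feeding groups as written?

The step that first deserves a look is heating such concentrated albumin, since a thickened or gelled meal could alter intake. However, 56°C is below the range where albumin normally gels, and this is the meal your colony already feeds on. The ATP goes in after cooling, and collecting only engorged females keeps refusers from diluting a real response.

Could a shift appear without any change in Wolbachia? Whole blood might bring foreign RNA and haem into the extraction, but purified albumin largely avoids both. Feeding also changes many host transcripts, which could move the denominator. Your validated reference answers that, taking validation to mean stability in fed and unfed abdomens.

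Because groEL responds to stress, a warm meal might raise it independently of nutrition, and the sucrose group differs in salt and gut distension too. Those differences would matter if you were isolating the effect of protein. Here they are part of what distinguishes the females you want to pool, so they belong in the comparison. The same goes for any trace contaminant in the usual albumin. Likewise, the assay cannot separate more bacteria from more transcript per bacterium, but either would affect your quality control reading.

A real shift could instead be hidden by variation among batches or pools. With both groups represented in each of the four batches, you can compare them within batch, and the confidence interval will show whether a shift large enough to matter has been excluded. A nonsignificant result with a wide interval would not justify pooling.

Yes, go ahead with the meal preparation and feeding groups as written. I am confident that they will give normal engorgement and a fair comparison for groEL at six hours, although I cannot predict whether its level will shift.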